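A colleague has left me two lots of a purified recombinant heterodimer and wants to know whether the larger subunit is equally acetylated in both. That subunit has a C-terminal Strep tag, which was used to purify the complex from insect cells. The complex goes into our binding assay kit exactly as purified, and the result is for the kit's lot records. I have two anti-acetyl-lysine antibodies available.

A terminal tag can suppress acetylation, which matters when a fusion stands in for the native protein. In that case I would purify through a partner and leave the target untagged. Here the tagged protein is the very material going into the kit, so its own acetylation is what we need to know.

I'll run both lots side by side, probe with each antibody, and divide the larger subunit's signal by its amount on a matching stained gel. Those ratios go into the records, and the construct stays as it is.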